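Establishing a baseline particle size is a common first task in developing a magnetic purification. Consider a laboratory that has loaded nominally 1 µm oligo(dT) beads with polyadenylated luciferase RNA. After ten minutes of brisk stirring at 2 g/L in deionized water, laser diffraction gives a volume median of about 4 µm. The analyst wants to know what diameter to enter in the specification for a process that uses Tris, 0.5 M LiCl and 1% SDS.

The diameter must be measured in the process buffer. Although salt screening suggests that water should disperse charged particles best, RNA-loaded beads can cluster there within minutes despite stirring. Expect roughly 3–6 µm, increasing with concentration, compared with about 1.1 µm in high-salt buffer containing SDS. The water reading therefore probably describes clusters.

Suspend loaded beads in buffer at the highest working concentration, and probe-sonicate 0.4 L for one minute at about 50 kW/m³. Calibrate the probe from the heating rate of water, using P/V = ρ·cp·ΔT/Δt, where ρ is density and cp is specific heat capacity. Measure at once and at five-minute intervals under stirring. Report the stable median once microscopy confirms single beads, and check binding capacity after sonication. Stored samples need fresh dispersion, since refrigeration allows clustering even in buffer.

Linking by RNA and stabilization by SDS are likely explanations, although neither is established. Where the cause matters, include unloaded oligo(dT) beads and detergent-free buffer. Plain carboxyl beads are poor substitutes because they remain single in water.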